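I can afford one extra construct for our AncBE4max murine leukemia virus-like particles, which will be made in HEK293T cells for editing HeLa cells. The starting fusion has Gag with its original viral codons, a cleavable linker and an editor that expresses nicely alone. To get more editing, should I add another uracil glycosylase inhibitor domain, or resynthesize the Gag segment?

Best answer: Notice that your evidence for good expression covers only part of the protein. Ribosomes must get through the front of a fusion to make the back, so the front can set the output. Your viral Gag probably does, and an added inhibitor would share that bottleneck. You might spend your only construct fighting DNA repair while still delivering too little editor.

I'd resynthesize Gag with human codons and unchanged amino acids. The options haven't been compared directly, but this one about doubles packaged AncBE4max and tests whether supply is your problem. Alter only the fusion's Gag, leaving the helper untouched. Prepare both versions together, check editor relative to p30 capsid by ELISA, titrate each, and compare several targets at equal doses. Save the inhibitor for when fuller particles fail to edit better.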